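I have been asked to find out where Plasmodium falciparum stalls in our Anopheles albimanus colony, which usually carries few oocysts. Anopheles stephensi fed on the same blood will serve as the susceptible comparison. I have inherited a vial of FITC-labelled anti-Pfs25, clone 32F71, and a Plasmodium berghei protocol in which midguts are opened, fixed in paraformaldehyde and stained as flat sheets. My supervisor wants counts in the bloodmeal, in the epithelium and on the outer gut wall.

An antibody count includes only those parasites whose epitope survived the preparation. Clone 32F71 apparently does not recognise paraformaldehyde-fixed ookinetes, perhaps because fixation alters a folded epitope, although that explanation is unproven. With the inherited protocol I could see empty sheets and blame the mosquito for an early block. Uninfected controls would be blank too, so they would give me no warning.

My first job is therefore to split bloodmeal ookinetes from known infected An. stephensi and stain half unfixed and half after the intended fixation, with uninfected material beside each. If only the unfixed half lights up, the fixation is unusable. I cannot assume that a brief fix is safe, or that fixed oocysts will stain.

Then I need a preparation for each location.

For the bloodmeal, I will air-dry gut homogenate on coated slides, fix it for two minutes in ice-cold acetone and stain. Binding survives this, but position is lost.

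For invasion, I will collect blood-filled guts at about 28–32 hours, cut complete, oriented series of 2 µm sections and read them with Giemsa at 400–1000×. That means roughly 300–400 sections per gut. I must follow each parasite across sections to count it once, and separate those that have not entered the epithelium from those inside it and those already forming oocysts. Flat sheets would need a separately validated stain.

For early oocysts, I will stain intact, unfixed guts at 56–62 hours with FITC-32F71 in PBS. Pfs25 is on the surface, so I need no detergent. I will titrate the antibody, starting with 30 minutes at room temperature, then wash, mount in a known orientation and image promptly within containment, looking for round, green-rimmed bodies on the basal surface.

Finally, I will keep some of both species for day 10 oocyst counts. Plentiful oocysts after blank early preparations would mean that my detection had failed.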